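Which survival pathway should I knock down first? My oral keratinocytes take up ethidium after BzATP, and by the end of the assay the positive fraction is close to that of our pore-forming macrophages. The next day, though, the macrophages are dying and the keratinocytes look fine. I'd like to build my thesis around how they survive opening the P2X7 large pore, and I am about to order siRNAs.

Cells can match a pore-forming control in ethidium-positive fraction while excluding larger dyes, because ethidium is small enough to enter through more restricted routes. Your keratinocytes may have no large pore to survive, so settle that before ordering.

Test ethidium and TO-PRO-3 in parallel on both cell types, using vehicle, BzATP, and BzATP with a selective antagonist. Confirm antagonist-sensitive calcium influx too. Film at 37°C and stable pH, every few seconds for at least 20 minutes. Ignore shedding cells, and score the rest against each dye's vehicle mean plus three standard deviations. Compare when uptake starts as well as how many cells stain, since your endpoint would have hidden a delay.

If both dyes enter and the antagonist prevents it, your survival question stands. If TO-PRO-3 enters only the macrophages, even with longer or stronger stimulation, you have ethidium permeability without a detectable large pore in those conditions. I would then test stratified cultures and look for truncated P2X7, bearing in mind that its connection to this pattern is only correlational.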